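Reading a PET scan hastily, I would take brightening bones to mean that injected cells were settling there. But dying cells release their radioactive metal label, which circulates and lodges in the skeleton. A metal-binding drug, given throughout, helps to clear it and reduces the false signal.

I'd misread a plant root too. A faint halo around cells making reticulum-targeted mCherry looks like weak gene activity next door, yet it can be free protein that has moved. Recipients glow throughout the nucleus and cytoplasm, while producers show reticulum. In both cases the label maps its own journey, and overstates the reach of its source.

Now for the job on my desk.

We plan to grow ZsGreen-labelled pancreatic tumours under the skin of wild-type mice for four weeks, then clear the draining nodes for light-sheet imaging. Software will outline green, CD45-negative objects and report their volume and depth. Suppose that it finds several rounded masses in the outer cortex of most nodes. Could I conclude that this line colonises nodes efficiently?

ZsGreen is my mobile label, and the node lies downstream of its source. Is there a collector, like bone? For tdTomato from mammary tumours there is: follicular dendritic cells retain it with or without metastasis, and they lack CD45. Their networks occupy rounded follicles in the outer cortex. I only suspect this for ZsGreen, but I could be counting follicles as colonies.

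I have no counterpart to the clearing drug, so localisation must decide, as in the root. I'll reserve nodes for cryosections and stain CD21/35 and IgD at three or more separated levels. If the masses are transferred protein, they should resolve into meshes on CD21/35-bright networks within follicles. I'll exclude those and any macrophage puncta, accepting only intact, nucleated, reporter-filled cells, with confocal stacks for doubtful ones. Any comparison between lines will use nodes from size-matched primaries.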